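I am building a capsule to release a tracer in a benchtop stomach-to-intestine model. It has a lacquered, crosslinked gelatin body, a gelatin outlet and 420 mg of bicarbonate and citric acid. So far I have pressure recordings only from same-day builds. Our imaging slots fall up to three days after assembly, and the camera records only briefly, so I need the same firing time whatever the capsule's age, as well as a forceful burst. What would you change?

Constant timing calls for dried acid, which makes protecting the outlet essential. Drying alone slows gas production by removing the acid's own water. Bare gelatin apparently softens throughout that delay, so you could end up with reproducible bursts at under half the pressure.

Vacuum-dry the acid at 55 °C for three nights. Use a more water-permeable polyurethane in place of the lacquer next to the powder, and assemble at 15–19% relative humidity. Most importantly, dip the body and outlet three times in a 7% ethanol solution of an enteric polymer that dissolves above pH 5.5. This covering can double burst pressure or better, whereas polyurethane alone will not help. Heat-seal in foil with the same dry air, and keep at room temperature without desiccant.

On imaging day, allow 30 minutes in simulated gastric fluid for pressure to accumulate, then move to intestinal fluid. An hour in acid risks shell rupture.

Experience with this design is slight, so verify timing and absolute pressure on at least five new and five aged capsules.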